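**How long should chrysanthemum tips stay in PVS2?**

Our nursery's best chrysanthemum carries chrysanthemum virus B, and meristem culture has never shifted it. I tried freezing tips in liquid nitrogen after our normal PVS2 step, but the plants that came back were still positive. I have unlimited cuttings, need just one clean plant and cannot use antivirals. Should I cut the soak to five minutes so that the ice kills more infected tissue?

**Best answer**

Go the other way, and go a long way. With stubborn viruses, a brief soak tends to lose tips while leaving the survivors infected, and a modest extension is not enough either. Aim for an exposure so long that roughly 3–5% of tips produce a proper shoot after freezing. Keep the liquid nitrogen, because PVS2 by itself is unlikely to clear anything.

After your sucrose preculture, try 120, 135 and 150 minutes at 22°C, freeze on foil for an hour, and recover as normal. Shift the range if it misses the target. Ignore tips that merely stay green.

Then scale up. Multiply the regrowth fraction by the expected clean fraction to get y, and use at least ln(0.05)/ln(1−y) tips for a 95% chance of success. Expect to need a few hundred.

This advice rests on limited experience in potato and may not transfer to chrysanthemum. To find out, run RT-qPCR on every plant at three months, and repeat it on negatives after three greenhouse months.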